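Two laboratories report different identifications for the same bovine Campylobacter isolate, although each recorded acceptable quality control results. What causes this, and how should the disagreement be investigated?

Most often the laboratories used different methods, especially if the dispute is between C. fetus subspecies. Quality control only shows that a method works on the control strains. In rough order of likelihood, these are the causes:

- The methods measure different things. Glycine tolerance and PCR can disagree, PCR targets vary in specificity, and routine MALDI-TOF cannot reliably separate the subspecies. Compare targets, databases and raw results.
- The strain is borderline. Inoculum, medium and atmosphere can tip a reaction, so repeat under one protocol. Venerealis, including biovar intermedius, can grow on the standard 1% glycine plate, so test several concentrations and require growth above 1.1% for presumptive subsp. fetus. That cutoff may not hold on every medium, so check it with genetically typed controls.
- The culture is mixed. Each laboratory may have picked a different organism, so purify and identify several colonies.
- A label or transcription is wrong. Trace the records back to the original vial.

Start with the paperwork, which often explains it within an hour. Then exchange the actual cultures tested, and have both laboratories run both blind with shared controls. If the result follows the laboratory, the method is responsible. If it follows the culture, suspect a mixture or swap.

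Should disagreement persist, send both cultures to a reference laboratory for whole genome sequencing. Freeze the earliest passages now, and meanwhile report only the level both agree on, such as "C. fetus, subspecies unresolved". If venerealis is possible, tell the submitting vet so the animal can be withheld from breeding.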